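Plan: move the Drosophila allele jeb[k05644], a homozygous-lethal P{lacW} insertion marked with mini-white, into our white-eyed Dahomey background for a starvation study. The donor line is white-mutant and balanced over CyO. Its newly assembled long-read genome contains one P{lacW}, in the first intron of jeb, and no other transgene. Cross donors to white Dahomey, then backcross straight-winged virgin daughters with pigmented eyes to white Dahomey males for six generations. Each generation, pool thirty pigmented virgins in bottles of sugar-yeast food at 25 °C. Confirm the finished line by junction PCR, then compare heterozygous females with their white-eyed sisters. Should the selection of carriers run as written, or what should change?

Selection by eye colour is valid if pigment tracks the jeb insertion and nothing else. Both parental lines are white-mutant, so no functional endogenous white allele can enter the cross. A second marked insertion could be followed by mistake, but the assembled genome shows one P{lacW} and no other transgene. Because the marker lies within the element that causes the mutation, ordinary recombination cannot separate the two.

The balancer is removed in the first generation by choosing straight-winged daughters, and Curly is readily scored at 25 °C. Homozygous lethality does not interfere, since every mating is to non-carrier males. About half of each backcross brood should be pigmented, making thirty virgins easy to collect. Pooling them cannot mix different marked loci when only one exists.

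The element retains its P ends and could move if supplied with transposase, but it encodes none, and nothing stated indicates a source. The planned junction PCR already confirms that the finished line carries the insertion at its original site. Passing it through females permits recombination, and six backcrosses leave roughly one percent of unlinked donor genome. A flanking segment will persist, as in any introgression, but that does not make the choice of carriers wrong.

Mini-white also restores some transporter function, so the final comparison measures the effect of the marked insertion as a whole. That is inherent in this allele and has no bearing on carrier identification. Using sisters matches mothers, cytoplasm, food and larval density, so none of these differs systematically between the groups.

The selection of carriers should run as written. With a single verified insertion and white-mutant backgrounds on both sides, pigmented eyes identify jeb[k05644] carriers with high confidence, and the planned junction PCR is sufficient confirmation.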